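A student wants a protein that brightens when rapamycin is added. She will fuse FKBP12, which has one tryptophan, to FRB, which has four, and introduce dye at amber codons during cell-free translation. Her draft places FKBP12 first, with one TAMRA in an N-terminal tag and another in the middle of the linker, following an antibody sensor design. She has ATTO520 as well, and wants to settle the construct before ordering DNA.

Question 1. Which domain should come first?

FRB should come first. The signal arises when binding relieves quenching by tryptophans, and that quenching requires close contact. She should use one N-terminal dye, about eight flexible residues, FRB, about fifteen flexible residues, FKBP12 and a C-terminal purification tag. ATTO520 is the first dye to try.

Question 2. Should she keep the linker dye if yield is no concern?

She should drop it. Extra quenching is useful only if binding releases it. A mid-linker dye can lower the response, possibly because the dyes quench each other in both states. Evidence on other linker positions is lacking, so any she tries should be compared with the single-dye version.

Question 3. How can she tell whether quenching is being released?

She should measure equal sensor concentrations without rapamycin (F0), at saturation (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden). The fraction released is (Fsat − F0)/(Fden − F0). Fden/F0 estimates only the ceiling, and actual brightening is likely to be around one and a half times at best.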